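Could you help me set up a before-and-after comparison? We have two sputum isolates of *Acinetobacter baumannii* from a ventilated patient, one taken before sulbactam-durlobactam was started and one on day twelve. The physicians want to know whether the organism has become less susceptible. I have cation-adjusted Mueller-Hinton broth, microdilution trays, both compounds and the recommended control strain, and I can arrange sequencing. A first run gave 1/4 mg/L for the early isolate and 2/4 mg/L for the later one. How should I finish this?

Finish it in broth and read it in the usual way. There is a setting in which a small broth shift with durlobactam deserves distrust. In *Mycobacterium abscessus*, resistance from PonA1 loss can be high on agar and almost invisible in liquid, so those isolates need agar dilution. Your organism is *A. baumannii*. Here durlobactam mainly protects sulbactam from β-lactamases, and broth microdilution is the reference method on which the combination's breakpoints rest.

1. Subculture both isolates overnight, and confirm their identity and purity.
2. Prepare doubling dilutions of sulbactam, covering about 0.25 to 64 mg/L, with durlobactam fixed at 4 mg/L. Include drug-free growth wells and uninoculated wells.
3. Make 0.5 McFarland suspensions and dilute them to give about 500,000 CFU/mL in the tray. Run both isolates and the control strain together.
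4. Incubate in ambient air at 35 °C for 20 to 24 hours.
5. Check that the control is within its published range, then record the lowest concentration with no visible growth.
6. Divide the later sulbactam value by the earlier one. Your first run gives a ratio of two, which is within ordinary assay variation. A reproducible ratio of four or more would indicate a real rise.
7. Assign categories from the current breakpoint table. Under CLSI criteria, 4/4 mg/L or less is susceptible, so both of your present results qualify.

If the repeat agrees, report that both isolates are susceptible and that there is no meaningful change in MIC. You have no reason to add an agar comparison.

If it instead shows a fourfold or larger rise, confirm it from fresh cultures and sequence the pair. Check that they are the same strain, and look for changes in PBP3 or an acquired metallo-β-lactamase. Tell the physicians promptly if the susceptibility category changes.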